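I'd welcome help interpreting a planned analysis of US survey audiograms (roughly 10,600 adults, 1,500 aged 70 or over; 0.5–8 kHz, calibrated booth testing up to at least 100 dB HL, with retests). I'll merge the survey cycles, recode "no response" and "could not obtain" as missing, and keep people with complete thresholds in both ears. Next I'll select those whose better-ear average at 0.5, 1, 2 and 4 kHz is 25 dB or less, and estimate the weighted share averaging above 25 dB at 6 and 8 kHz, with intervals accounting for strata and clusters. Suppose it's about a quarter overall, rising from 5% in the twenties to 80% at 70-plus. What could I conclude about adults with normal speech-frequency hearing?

Let's look first at what dropping incomplete records assumes. It works when the excluded people resemble those retained, or are too few to matter. "No response" fails the first condition, because it means the threshold exceeds the audiometer's limit, so we're removing some of the worst high-frequency hearing.

But how many of those people would have passed our speech-frequency filter? Most people who can't hear around 100 dB at 8 kHz also have enough lower-frequency loss to be ineligible anyway. We mainly lose unusually steep audiograms and people with one very poor ear. Suppose, as a rough allowance, we lose 5% of eligible older adults, all affected. Restoring them moves 80% to 81%, and even 10% only takes us to 82%. Overall, losing 1% moves 25% to about 26%. The bias is small and slightly understates the age trend. We can check it by counting high-frequency nonresponses as elevated.

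We also rely on the pooled weights representing the adult population. If cycles tested different ages, we scale each age group's weights over the cycles that covered it. That protects the overall figure, and a weighting mismatch between age groups couldn't create a rise from 5% to 80%.

So we can conclude that about a quarter of US household adults with a normal better-ear speech-frequency average have elevated 6 and 8 kHz thresholds, rising from about one in twenty in their twenties to four in five at 70 or over. A normal four-frequency average therefore often conceals high-frequency loss, and usually does in older adults. We should state which ear defines the outcome, and remember that the oldest group includes only those who still meet the speech-frequency criterion. These cross-sectional data don't establish the cause, individual progression or everyday listening difficulty.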